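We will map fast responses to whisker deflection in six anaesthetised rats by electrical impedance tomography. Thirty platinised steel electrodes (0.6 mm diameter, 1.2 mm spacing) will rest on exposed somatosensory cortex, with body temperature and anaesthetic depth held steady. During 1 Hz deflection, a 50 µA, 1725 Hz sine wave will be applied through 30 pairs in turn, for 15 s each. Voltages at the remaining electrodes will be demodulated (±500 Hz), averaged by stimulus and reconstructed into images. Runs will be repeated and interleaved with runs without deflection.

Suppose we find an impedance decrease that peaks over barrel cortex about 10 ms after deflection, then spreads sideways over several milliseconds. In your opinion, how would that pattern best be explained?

At 1725 Hz, cell membranes impede current, so most of it travels through the extracellular space. When neurons become active, ion channels open and let slightly more current pass through the cells. Synchronous activity should therefore produce a small, brief fall in tissue impedance, which matches the sign observed.

The timing and location also fit. Whisker signals pass through the brainstem and thalamus and reach barrel cortex within roughly 5–10 ms. Activity then extends to neighbouring columns over the following milliseconds. The ±500 Hz demodulation bandwidth gives a time resolution of roughly 1–2 ms, enough to follow this sequence, although the electrode spacing will blur individual barrels together.

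Could the ordinary evoked potential be leaking into the measurement? To do so, it would need substantial stimulus-locked power between 1225 and 2225 Hz, whereas nearly all its power lies below a few hundred hertz. It is therefore an unlikely source of a reproducible, localised decrease. Changes in blood volume develop over hundreds of milliseconds to seconds, far too slowly to produce this peak and spread. The injected current is present with and without deflection, and the interleaved runs show what that current, drift and spontaneous activity contribute on their own.

The pattern is best explained by the evoked neuronal response itself. Thalamic input opens ion channels in the barrel columns serving the deflected whiskers, lowering their impedance at about 10 ms, and the decrease then spreads as horizontal cortical connections recruit the surrounding tissue.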